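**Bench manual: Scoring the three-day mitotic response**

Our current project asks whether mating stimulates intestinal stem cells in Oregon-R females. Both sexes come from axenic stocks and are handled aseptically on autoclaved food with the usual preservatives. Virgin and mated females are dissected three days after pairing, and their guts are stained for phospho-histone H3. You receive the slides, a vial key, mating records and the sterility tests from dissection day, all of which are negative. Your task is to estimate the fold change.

The flies were still axenic when they were dissected, and this settles how to treat the controls. In conventional cultures, virgin vials can develop microbial slime, probably for lack of larvae to turn over the food. The microbes stimulate stem cells and can mask the response to mating. Where such film occurs, both groups need it suppressed, for example by increasing Nipagin from 1.5 to 3 g/L. It cannot form without microbes, so leave the food as it is and use the standard analysis.

1. **File the sterility results with the vial key.** They document the conditions to which the result applies.
2. **Write down the smallest fold change that would matter.** Choosing it before counting prevents the data from shaping the standard.
3. **Verify mating and dissection times.** Failed matings dilute the effect, and mitotic counts capture only the moment of fixation.
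4. **Have a colleague code the slides.** Faint nuclei require judgement, which knowledge of the group can sway.
5. **Count positive nuclei along each intact midgut.** Apply one rule for rejecting torn guts to both groups, because missing tissue lowers counts.
6. **Decode the slides and calculate a mean for each vial.** Females sharing a vial are not independent replicates.
7. **Divide the average of the mated vials by that of the virgin vials.** Give a 95% confidence interval based on vials, and show both averages, because a small denominator makes a ratio unstable.
8. **Interpret the interval directly.** If it lies above one, it supports increased division. If it excludes the meaningful change chosen earlier, any increase is too small to matter. If it contains both one and that change, the result is inconclusive.
9. **State that the estimate describes axenic females at three days.** Flies carrying a microbiota may respond differently, and cumulative replacement requires lineage tracing.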